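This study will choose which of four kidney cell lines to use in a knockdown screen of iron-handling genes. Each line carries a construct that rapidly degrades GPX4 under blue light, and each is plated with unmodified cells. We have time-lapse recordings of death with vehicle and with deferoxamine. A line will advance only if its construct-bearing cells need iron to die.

A hasty selection could discard suitable lines. Deferoxamine enters cells poorly, so it can stop spread to neighbors while triggered cells still die, even after hours of pretreatment.

We will therefore repeat the recordings with membrane-permeable 2,2′-bipyridyl at 100 µM, present from before illumination, against 0.1% DMSO. Construct-bearing cells will be marked beforehand and scored separately, and their rescue will decide which lines advance. Because evidence is limited and differs among laboratories, we will compare both chelators in each line and corroborate ferroptosis with ferrostatin-1.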